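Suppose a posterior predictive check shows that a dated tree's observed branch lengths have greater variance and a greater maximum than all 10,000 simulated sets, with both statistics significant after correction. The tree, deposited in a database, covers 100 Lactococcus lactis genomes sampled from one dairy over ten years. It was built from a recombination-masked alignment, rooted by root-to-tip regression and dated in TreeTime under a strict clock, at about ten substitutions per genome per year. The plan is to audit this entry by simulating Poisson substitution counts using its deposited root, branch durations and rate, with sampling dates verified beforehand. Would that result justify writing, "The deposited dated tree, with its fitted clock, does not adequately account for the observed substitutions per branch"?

Let's see what could produce that result while leaving the sentence false. The simulation gives each branch a Poisson count with a mean equal to its duration times the rate. Long and short branches therefore already differ in the simulations, so uneven sampling over the ten years can't create the excess variance by itself.

What about TreeTime having fitted those durations to the same substitutions? That lets the durations absorb some of the noise, which should make the observed counts look closer to their expectations than fresh draws do. It wouldn't readily explain both statistics exceeding all 10,000 sets. Fixing the parameters also leaves out their uncertainty, which would matter if we were rejecting every possible strict-clock history. But the sentence concerns the deposited one, so those are the right values to fix.

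Then there's the rooting. Root-to-tip regression picks the root that looks most clocklike, and it could pick wrongly, distorting the durations near the base. That might well generate an extreme branch. Still, the root is part of the entry being audited, so this would explain the failure without excusing it. Incorrect sampling dates could be another cause, but you're verifying them beforehand.

Masking does more than remove recombination, because it also removes sites where mutations could have been counted. Yet the tree and its rate come from the same masked alignment, so the overall loss is already reflected in the clock. Uneven masking or a missed imported tract could leave some branches out of line, as could a mutator lineage or long dormancy in the dairy. In each case, the deposited clock would still fail to describe the counts, and you aren't claiming to know why.

Could the counts be too sparse? At ten substitutions a year, short branches will carry only a few, but the simulations reproduce that discreteness. Variance and maximum might both be driven by one branch, so they aren't independent confirmations. Even so, you've corrected for multiple testing, and one sufficiently implausible branch is a real lack of fit.

None of these possibilities undermines a claim confined to this tree and this fitted clock. So yes, run the audit as planned, and if that is the result, write the sentence as it stands.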